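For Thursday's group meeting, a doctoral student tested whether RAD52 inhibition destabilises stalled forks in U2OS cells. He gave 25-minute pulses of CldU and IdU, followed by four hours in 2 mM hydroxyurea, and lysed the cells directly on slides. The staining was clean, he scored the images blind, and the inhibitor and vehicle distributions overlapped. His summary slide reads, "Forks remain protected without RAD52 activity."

The scoring is careful, but the slide claims too much. These images show only that at least one labelled strand remains along each tract. A reversed arm stripped of its other strand would look the same.

He should repeat the treatments in duplicate dishes, adding unstalled controls and arms containing 50 µM mirin to block MRE11. Before harvesting, he should permeabilise the monolayers in buffered sucrose with 0.5% Triton X-100 for 5–10 minutes and wash them. The decisive step is 30 minutes at 37°C with 20 U/mL S1 nuclease, which digests single-stranded DNA. Its buffer is 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol at pH 4.6. Each duplicate receives only buffer. He can then wash, scrape and spread.

If inhibitor tracts fall below matched vehicle tracts only after digestion, and mirin rescues them, degradation is the likely explanation. Native IdU staining should confirm exposed nascent DNA, and neutral comets should exclude breaks. The effect has little replication across cell lines, so its size in U2OS must be measured.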